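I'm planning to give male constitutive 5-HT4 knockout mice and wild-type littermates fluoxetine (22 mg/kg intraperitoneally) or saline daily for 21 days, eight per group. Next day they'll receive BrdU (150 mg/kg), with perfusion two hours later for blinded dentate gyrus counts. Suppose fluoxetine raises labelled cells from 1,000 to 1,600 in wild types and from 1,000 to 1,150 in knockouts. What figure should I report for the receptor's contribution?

A two-hour BrdU pulse marks cells synthesising DNA, so I am measuring proliferation, with no information on later survival or neuronal fate. Fluoxetine adds 600 cells in wild types and 150 in knockouts. If the receptor contributed nothing, I would expect knockouts to reach about 1,600 too.

Could labelling hide a normal knockout response? It would have to miss nearly 30% of S-phase cells, only in treated knockouts. The BrdU dose is near saturation and the saline counts match, so that seems unlikely. DNA repair incorporates too little label to plausibly supply the wild-type increase.

I also wonder whether lifelong deletion weakens the serotonin rise, since 5-HT4 receptors help regulate raphe firing. Equal baselines do not exclude this. However, assuming a roughly proportional response, about three quarters of the stimulus would have to disappear to explain everything. This high daily dose should block the transporter almost fully in both genotypes, and serotonin synthesis and release do not require the receptor, so a deficit that large seems unlikely. A smaller one would still be a consequence of receptor loss, affecting where the receptor acts rather than the size of the knockout effect.

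I would report that about 75% of the fluoxetine-induced increase in proliferation is lost without 5-HT4, calculated as (600 − 150)/600. Alongside it, I would give the genotype-by-treatment interaction of 450 cells with its confidence interval. This describes constitutive, whole-body deletion in males and does not locate the effect to dentate receptors.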